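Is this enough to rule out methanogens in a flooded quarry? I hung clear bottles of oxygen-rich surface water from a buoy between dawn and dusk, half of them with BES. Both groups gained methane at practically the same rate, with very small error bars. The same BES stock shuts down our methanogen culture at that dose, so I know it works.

No. In sunlit, oxygenated water, BES can also stimulate methane production through other processes. Your difference equals the production inhibited minus the production stimulated, so the two could cancel. That possibility is inferred, but neither tight replicates nor a working inhibitor excludes it.

Measure mcrA and methanogen 16S rRNA genes and transcripts at the beginning and end, especially in bottles without BES. Finding none, with adequate detection limits, would support a minor contribution. For now, write that BES had no net effect, and place no upper limit on methanogenesis.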